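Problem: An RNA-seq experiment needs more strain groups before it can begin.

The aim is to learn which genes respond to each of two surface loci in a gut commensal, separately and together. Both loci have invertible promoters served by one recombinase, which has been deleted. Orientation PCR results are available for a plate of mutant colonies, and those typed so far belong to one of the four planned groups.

Deletants inherit whichever orientations preceded deletion, usually the culture's commonest, so further picking mostly yields duplicates. Instead, transform one mutant with a replicating plasmid expressing the recombinase, which can lift the natural bias. Maintain selection until PCR shows both orientations well represented at each locus. Withdraw the antibiotic, passage, and genotype sensitive colonies to fill all four groups. Verify plasmid loss and stable orientations before extracting RNA. Evidence for this remedy is narrow, so build any persistently missing group by allelic exchange.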